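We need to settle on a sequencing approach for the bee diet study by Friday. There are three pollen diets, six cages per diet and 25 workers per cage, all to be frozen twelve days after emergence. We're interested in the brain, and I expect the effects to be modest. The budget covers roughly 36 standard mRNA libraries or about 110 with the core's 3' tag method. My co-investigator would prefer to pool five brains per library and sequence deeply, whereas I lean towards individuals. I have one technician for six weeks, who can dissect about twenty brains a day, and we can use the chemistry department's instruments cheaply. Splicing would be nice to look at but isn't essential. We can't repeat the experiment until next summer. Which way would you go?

I'd go with individuals and the 3' tag method, using six brains from each of the 18 cages, or 108 libraries. Diet is applied to the cage, so you have six replicates per diet either way. Two pools of five would average out slightly more bee variation, but individuals let you spot gland contamination or an odd bee, and tell nurse-like workers from those already forager-like by day twelve. Any of these could swamp a modest effect unnoticed in a pool.

- Dissection takes about six days, leaving ample time for practice and extraction. Balance diets across days and plates. Weigh each bee, score her hypopharyngeal glands and freeze the gutted abdomen unwashed.
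- Classify each bee by GC-MS of abdominal cuticular hydrocarbons against hive nurses and foragers. Forager-like bees should average lower weights and smaller glands.
- Ask for about 5 million reads per library, with UMIs if offered. Have the core check gene assignment, since incomplete 3' annotation loses counts.
- Fit cage as a random effect, and balance source colonies across diets. Diet may itself shift the forager-like share, so sample randomly, test that, and report results with and without state as a covariate.
- Record pollen consumption, and freeze every cage at the same time of day.
- Use the chemistry instruments to measure protein and lipids in the pollens, which will help explain any differences.

Your co-investigator's plan is better if splicing becomes central or the genes you care about are weakly expressed. It is also the fallback if practice brains yield too little RNA for the core. Keep the spare bees and leftover RNA at −80 °C, so you can sequence deep pools later without waiting for next summer.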